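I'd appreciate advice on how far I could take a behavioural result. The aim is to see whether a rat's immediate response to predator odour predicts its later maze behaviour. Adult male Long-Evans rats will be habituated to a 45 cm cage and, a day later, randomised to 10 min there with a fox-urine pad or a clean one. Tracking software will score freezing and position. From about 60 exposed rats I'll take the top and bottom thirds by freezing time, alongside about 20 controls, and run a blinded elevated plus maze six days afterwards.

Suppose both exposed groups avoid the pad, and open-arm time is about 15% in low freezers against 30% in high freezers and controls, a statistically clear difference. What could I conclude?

I start with what the tracker detects, which is stillness. A sluggish rat could score as a high freezer without being frightened, so I wonder whether the thirds just sort activity levels. If so, I would expect high freezers to explore the maze less and, if anything, reach the open arms less. Here they match controls, while the more mobile rats have half the open-arm time. Activity would need a large effect in the less natural direction to explain that. Both groups also avoid the pad, which argues against low freezers simply failing to smell it. Closed-arm entries and distance travelled would check the activity explanation, but I think it unlikely.

Next I ask what I would see if the odour had no lasting effect and freezing merely revealed existing temperament. The exposed thirds could still differ, but together they should average about the same as the randomised controls. With outer thirds at 15% and 30%, the middle would need about 45% to restore a mean of 30%. That would be an odd pattern, although uncertainty in the control mean leaves some room. If the middle lies between the extremes, the exposed average is roughly 20 to 25%, which favours a lasting effect of exposure. Running the middle third in the maze would allow that comparison directly.

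I would conclude that the immediate response predicts later behaviour: rats that freeze little during fox-urine exposure show more anxiety-like open-arm avoidance six days later, while high freezers resemble controls. That meets your aim, and low freezing should not be read as resilience here. The pattern is consistent with greater susceptibility in low freezers, but I would stop short of saying that freezing protects the animals, or that the odour created the whole difference, because freezing level was observed and not assigned.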